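A leave-one-out control in flow cytometry is meant to mark where real antibody staining begins. I've been reading how it fails in older marrow cultures, where mast cells hold on to antibodies regardless of target. A tube lacking the antibody can't show this, so they get assigned to the wrong lineage. A matched, irrelevant antibody exposes it. My general note: to test one property, keep the material and remove only that property.

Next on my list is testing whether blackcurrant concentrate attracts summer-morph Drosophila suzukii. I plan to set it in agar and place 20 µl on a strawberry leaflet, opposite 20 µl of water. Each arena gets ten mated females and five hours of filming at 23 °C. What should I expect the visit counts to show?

I'd be removing material and property together, so their effects would be inseparable. Blackcurrant stands for the antibody's specificity, the gel for the antibody itself, and water for the omission tube. I expect a clear win even if blackcurrant does nothing, because these flies visit and dwell on bare agar far more than on water. I'd be crediting the fruit for a low baseline.

Instead I'll pair the bait directly with 20 µl of the same agar without concentrate, checking beforehand that both stay raised for five hours. I'll give agar versus water its own arenas, to measure the response to the gel. If agar beats water but the bait doesn't beat agar, I'll report no demonstrated attraction beyond that of a non-nutritive droplet.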